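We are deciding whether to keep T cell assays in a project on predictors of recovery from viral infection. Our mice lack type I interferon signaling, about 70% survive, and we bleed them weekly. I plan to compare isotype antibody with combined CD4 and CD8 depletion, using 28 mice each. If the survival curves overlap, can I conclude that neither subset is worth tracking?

You would be inferring the middle of a series from its two ends. That fails whenever a partial removal leaves something disruptive behind. People trimming RNA know this: the full molecule and a short core can both fold properly while intermediate lengths misfold, probably because leftover strands find the wrong partners.

Your untested intermediates are mice with just one subset. In this kind of model, they can die significantly more often than mice with neither, possibly because an unbalanced response damages tissue. Overlapping curves could therefore persuade you to drop two informative cell populations. Several other models show no such reversal, so find out which sort you have.

Don't use combined depletion as the gatekeeper. Run anti-CD4 alone and anti-CD8 alone alongside your two groups, weigh daily, keep depleting through recovery, and measure tissue virus around three weeks, remembering that this samples only survivors. Keep the assays if any depletion shifts survival in either direction. If only weight recovery or clearance changes, pursue a role for T cells in resolving disease.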